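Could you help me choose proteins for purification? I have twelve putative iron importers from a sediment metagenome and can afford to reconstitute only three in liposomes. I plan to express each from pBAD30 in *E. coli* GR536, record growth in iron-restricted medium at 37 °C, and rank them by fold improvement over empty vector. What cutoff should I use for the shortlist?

Change the baseline before setting a cutoff. GR536 carries a prophage, and empty pBAD30 promotes early lysis that even an irrelevant insert can reduce. All twelve genes could beat that reference without importing any iron.

Grow them beside plasmid-free GR536 and pBAD30 carrying an unrelated gene, in both iron-restricted and iron-replete medium without antibiotic. Keep only candidates that outgrow both controls specifically when iron is scarce, and rank them by their margin over the better control. Purify up to three of those, then confirm transport by measuring uptake.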